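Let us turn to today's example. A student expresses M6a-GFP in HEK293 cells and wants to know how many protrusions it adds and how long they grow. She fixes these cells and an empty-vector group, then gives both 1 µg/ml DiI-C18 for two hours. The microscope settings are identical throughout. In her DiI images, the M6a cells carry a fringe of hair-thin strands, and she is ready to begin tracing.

Those hair-thin strands occur mainly in one group, and that should catch your eye. They may be membrane tubules that DiI fills incompletely. If a stain misses the very structure you induced, treating the dishes identically still makes the effect look too small. Phalloidin will not rescue her, because the distal parts contain little actin.

What should she trace? She should follow the GFP on M6a, and compare it with GFP on a surface membrane protein that makes no tubules. Alternatively, she can make both constructs red and use NBD-C6-sphingomyelin, which gets closer to the ends.

Now, this advice rests on qualitative observations of a single protein, so she should check it. She traces each channel independently and divides dye counts and matched lengths by their tag values. A deficit beyond her retracing error disqualifies the dye as used.

Remember, too, that both channels can agree after fixation has destroyed half the protrusions. She must compare tag counts and lengths live and fixed in each group. If either goes down, she measures living cells.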